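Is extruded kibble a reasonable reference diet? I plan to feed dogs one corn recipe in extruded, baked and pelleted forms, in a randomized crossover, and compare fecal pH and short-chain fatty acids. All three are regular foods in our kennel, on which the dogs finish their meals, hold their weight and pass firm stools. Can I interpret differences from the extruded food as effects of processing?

Yes. A reference becomes misleading when it makes the animals ill, as a starch-free food with around 45% dextrose does by giving Beagles diarrhea. You have no sugar-based diet, and your dogs do well on all three forms, so the comparison reflects processing. Total short-chain fatty acids tend to be similar across versions of one corn recipe, though labs report different outcomes, so see what yours show. Keep routine stool, intake and weight records, compare all three pairs, and use the extruded food as your reference.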